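Anyone who sees antibody labelling of protein-coated nanoparticles collapse in serum might conclude that the coating has come off. In fact, the recognized sites remain on the particles. Serum hinders binding, probably by laying a loose, removable layer of other proteins over them.

A mutant bacterium can mislead in the same way. Its surface protein may be exported and functional, yet invisible to an antibody that stains the parent strain, probably owing to an altered fold. Each comparison confuses how much can be bound with how much is there.

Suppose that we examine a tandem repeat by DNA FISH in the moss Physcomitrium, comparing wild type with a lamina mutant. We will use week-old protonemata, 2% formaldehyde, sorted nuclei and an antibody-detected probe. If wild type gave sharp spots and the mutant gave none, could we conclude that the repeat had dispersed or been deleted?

Neither would follow. Crosslinks could screen the repeat as serum seems to screen the particles, and the mutation could make that screening selective. In Marchantia lacking the lamin-like protein NMCP, ordinary fixation can silence a high-copy FISH signal that wild type retains, and 0.1% formaldehyde brings it back. The mechanism is untested, and moss needs its own check. Crosslinks will not rinse away like serum, so begin with fresh tissue.

1. Fix both genotypes at 0.1%, with 0.3% and 1% alongside, for the same time at the same temperature.
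2. Select one concentration giving intact DAPI outlines, the normal wild-type pattern and high, comparable detection.
3. If the mutant remains blank, probe spreads fixed in 3:1 ethanol and acetic acid. Signal there excludes loss of the repeat.
4. Compare only identically fixed samples, and report their detection rates.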